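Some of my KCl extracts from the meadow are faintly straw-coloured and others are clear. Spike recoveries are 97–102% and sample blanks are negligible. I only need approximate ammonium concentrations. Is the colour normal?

Yes, a faint straw colour is normal. KCl brings out a little dissolved organic matter along with the ammonium, and the amount varies across a meadow with organic content, roots and wetness. With recoveries of 97–102% and negligible sample blanks, you can use the results as they are.

Those two checks cover the ways that colour could affect a colorimetric assay. The spikes show that the extracts aren't suppressing colour development, and the sample blanks show that the tint contributes almost nothing to the reading. That is what you'd expect with the usual salicylate or indophenol methods, because yellow organic matter absorbs mainly in the UV and blue, well away from the 630 to 660 nm where you measure.

Run the straw-coloured and clear extracts together against standards made in the same KCl. There's no need to decolourise them, and charcoal treatment would only add a chance of contamination or loss. If a later extract comes out as dark as tea, give it its own sample blank, and dilute it with KCl if that reading is appreciable.

For anything you haven't yet measured, keep the extracts capped in the fridge for a day or two, or freeze them for longer, since storage is more likely to shift your numbers than this tint is.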